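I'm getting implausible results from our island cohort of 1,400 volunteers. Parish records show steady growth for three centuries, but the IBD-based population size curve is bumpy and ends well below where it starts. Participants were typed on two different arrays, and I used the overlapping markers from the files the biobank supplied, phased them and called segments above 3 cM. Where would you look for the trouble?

I'd look first at the array merge. The shared markers may be too sparse or inconsistently coded, producing false segments or breaking real ones. The quickest test is to phase and analyse each array separately with its full marker set. If both curves look sensible, the merge is responsible.

1. Check the overlap for density, genome build and strand agreement. Drop ambiguous A/T and C/G markers and those with large frequency or missingness differences between arrays, then rephase together. If it remains sparse, keep the arrays separate.

2. Plot IBD coverage along each chromosome. Spikes around centromeres, the MHC or marker gaps suggest false sharing, so mask them and confirm that the genetic map matches your build.

3. Look for fragmented segments in parent and child pairs, who should share nearly whole chromosomes. Join gaps under about 0.6 cM with at most one discordant genotype, and compare cutoffs of 3, 4 and 6 cM.

4. Check recruitment using kinship estimates and PCA. Volunteers often come in families, which can depress recent estimates, so try excluding close relatives and analysing ancestry groups separately.

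If a smooth decline survives, it may be real. Parish records count people, while effective size also reflects migration, endogamy and unequal family sizes. Compare only the last ten or so generations with the records, since an earlier fall may mark the island's founding. HapNe-LD offers a cross-check without phasing.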